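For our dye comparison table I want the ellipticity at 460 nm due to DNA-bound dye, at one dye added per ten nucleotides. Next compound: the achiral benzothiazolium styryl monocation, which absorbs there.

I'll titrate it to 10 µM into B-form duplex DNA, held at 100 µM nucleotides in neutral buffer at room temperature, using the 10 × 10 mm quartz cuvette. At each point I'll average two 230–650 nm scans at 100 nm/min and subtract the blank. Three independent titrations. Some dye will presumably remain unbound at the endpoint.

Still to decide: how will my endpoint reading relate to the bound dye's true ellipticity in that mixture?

Three things could contribute at 460 nm: DNA, free dye and bound dye. The DNA bands lie below about 300 nm. Free dye absorbs at 460 nm but is achiral, so it gives no CD. Only dye held in the chiral environment of the duplex acquires an induced signal.

Unbound dye could still matter by using up the light. Taking a rough extinction coefficient of 30,000–60,000 M⁻¹ cm⁻¹, 10 µM over 1 cm gives an absorbance of 0.3–0.6, comfortably within the working range. Blank subtraction removes the cuvette and instrument baseline, and the scan speed is ordinary for a broad visible band.

Incomplete binding would matter for a molar ellipticity per bound dye, but the table asks for the signal at a fixed ratio of added dye, so no correction is needed.

The endpoint reading will equal the bound dye's true ellipticity in that mixture, within instrument noise. Enter the mean and standard deviation of the three titrations in millidegrees, with the sign, concentrations and path length.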